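When two sources of light share a detection channel, both get counted under one name. Protein fluorescence excited at 295 nm, for example, is credited to tryptophan. Near pH 8, however, some proteins give overlapping emission, probably from ionized tyrosines, making a buried tryptophan seem exposed. A variant lacking tryptophan uncovers the second source.

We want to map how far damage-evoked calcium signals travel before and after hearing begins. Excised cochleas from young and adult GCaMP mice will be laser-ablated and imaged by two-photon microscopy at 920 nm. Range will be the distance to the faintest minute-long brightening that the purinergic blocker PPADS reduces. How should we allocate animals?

This endpoint relies on dim light of unverified origin, where a second source most easily passes for the first.

| Protein | Cochlea |
|---|---|
| Tryptophan | GCaMP |
| Overlapping emission | Tissue's own brightening |
| Overstated exposure | Overstated range |

Damaged cochlear epithelium can brighten without indicator, probably through cell shrinkage. Its frequency and location vary with age, which could create a false developmental difference. It too lasts about a minute and weakens in PPADS, so neither criterion identifies calcium.

Because it is intermittent, allocate several indicator-negative littermates to each age. Ablate and image them identically, and extend the calcium map only where expressing cells clearly exceed those controls in absolute fluorescence change.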